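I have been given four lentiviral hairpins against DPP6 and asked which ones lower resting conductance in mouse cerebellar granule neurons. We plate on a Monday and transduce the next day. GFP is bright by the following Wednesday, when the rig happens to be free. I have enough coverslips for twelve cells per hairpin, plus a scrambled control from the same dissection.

That Wednesday is only day 9, when these neurons are still changing electrically. The knockdown effect is much larger at about two weeks, so I could discard a working hairpin. My scrambled control corrects for drift, but it cannot recover an effect that has not developed. I will book days 14–18 from plating and feed accordingly. Before interleaving hairpins, I will confirm that controls fire repetitively and that resting potential and input resistance have stopped trending. The timing evidence is thin, so I will first pilot control and knockdown cells at days 10, 14 and 18.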